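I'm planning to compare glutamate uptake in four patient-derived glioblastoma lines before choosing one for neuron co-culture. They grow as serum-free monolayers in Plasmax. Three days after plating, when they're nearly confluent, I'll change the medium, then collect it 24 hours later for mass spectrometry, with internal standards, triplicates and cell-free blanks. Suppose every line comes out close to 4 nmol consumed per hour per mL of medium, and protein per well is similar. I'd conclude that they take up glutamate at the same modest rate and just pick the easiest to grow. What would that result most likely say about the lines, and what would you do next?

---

Four independent patient lines giving nearly the same rate would be somewhat surprising, since glioblastoma cells vary considerably in glutamate handling. Internal standards and cell-free blanks make analytical drift or spontaneous loss unlikely explanations, and similar protein argues against cell mass masking differences. That leaves something all the wells share, such as the amount of glutamate supplied.

A rate of 4 nmol per hour per mL over 24 hours amounts to 96 nmol per mL, or 96 µM. Plasmax contains roughly 100 µM glutamate. The proposed result therefore means that essentially all of it has disappeared. A line that emptied the medium in four hours and one that took twenty would both return the same figure, because the calculation reduces to the starting concentration divided by the collection time.

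Glutamate release through cystine exchange could complicate the interpretation, since disappearance measures uptake minus export. It would hardly explain four lines independently settling at the supply limit, though, and net clearance is the relevant quantity for neighboring neurons anyway.

Very probably, all four lines are net glutamate consumers under these conditions, and 4 nmol per hour per mL is only a lower bound on their initial rates. They could differ severalfold. The residual concentrations in the spent medium would confirm this if they are close to zero.

The next step is to repeat the comparison as a short time course in the same medium and at the same density, sampling at about 0, 0.5, 1, 2, 4 and 8 hours. Rates should come from the early linear portion, before roughly a quarter of the glutamate is gone, and be normalized to protein. Ease of growth becomes a reasonable tiebreaker only if those initial rates also agree.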